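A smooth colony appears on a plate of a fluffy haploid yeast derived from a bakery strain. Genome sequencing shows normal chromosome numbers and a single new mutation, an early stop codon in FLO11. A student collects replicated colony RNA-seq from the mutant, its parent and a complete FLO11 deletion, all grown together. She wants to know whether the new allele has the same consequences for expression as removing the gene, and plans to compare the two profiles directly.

For each gene, approximate the deletion's log2 fold change against the parent as D = M + F. Here M comes from smooth morphology, and F from other consequences of losing Flo11.

Trouble arises when D is read as M, for example to explain a smooth aneuploid that represses FLO11. M can be tiny while F spans many genes, including regulators of FLO11 itself, although the evidence comes from one background. Estimating M then requires a smooth mutant that keeps FLO11 expression, such as cis3Δ.

Here, however, the only mutation lies in FLO11, and the question is whether it acts like a deletion. Write its response as V = M + F + A, where A is any departure from the deletion's behavior. Then V − D = A. Both M and F cancel, so they need no separating, and flo11Δ is the right control.

She should normalize as usual, plot V against D, and test mutant against deletion directly, setting FLO11 itself aside. Agreement along the line of equality, within replicate noise, supports a null allele.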